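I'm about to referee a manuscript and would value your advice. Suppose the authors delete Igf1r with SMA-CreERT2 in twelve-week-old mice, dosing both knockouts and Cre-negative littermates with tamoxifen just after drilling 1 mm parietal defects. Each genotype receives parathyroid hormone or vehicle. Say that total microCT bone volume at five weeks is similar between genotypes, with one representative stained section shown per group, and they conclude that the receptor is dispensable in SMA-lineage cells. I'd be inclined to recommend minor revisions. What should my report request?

Ask for new bone to be measured at each site before accepting "dispensable." In these defects, about 60% of new bone area lies on the dural surface, 30% at the leading edge and 10% on the outer surface. SMA-CreERT2 labels the last two but few dural cells.

The overall fractional loss is the sum of each site's share multiplied by its fractional loss. If the deletion halved both targeted sites, that would be (0.6 × 0) + (0.3 × 0.5) + (0.1 × 0.5), or about 20%, and less with old bone included. Pooled microCT can miss an effect restricted to these sites. Whether it has done so for Igf1r is an open question, which these requests address:

1. Show where recombination occurs, using injured Ai9 reporter mice on the same tamoxifen schedule, and compare the labeling with the distribution of new bone in a few controls.
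2. Before measuring, declare new bone area at the targeted sites as the main outcome of the reanalysis.
3. Use week-five specimens from all four groups with both bone surfaces intact. Cut 10 μm sagittal sections through the center of each decalcified defect and stain with hematoxylin and eosin. Their existing blocks may serve.
4. Identify the boundary of the old bone from the cement line, staining and collagen alignment.
5. Outline new bone above the old outer cortex, beyond the cut edge and beneath the old inner cortex, reporting three areas per mouse. A region limited to the hole leaves out surface bone.
6. Compare genotypes at each site, and test the genotype-by-treatment interaction for any claim about the hormone response.

Less outer or edge bone in the knockouts would overturn their conclusion, while similar areas with narrow confidence intervals would support it. Recommend major revision, with the central claim conditional on this analysis.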